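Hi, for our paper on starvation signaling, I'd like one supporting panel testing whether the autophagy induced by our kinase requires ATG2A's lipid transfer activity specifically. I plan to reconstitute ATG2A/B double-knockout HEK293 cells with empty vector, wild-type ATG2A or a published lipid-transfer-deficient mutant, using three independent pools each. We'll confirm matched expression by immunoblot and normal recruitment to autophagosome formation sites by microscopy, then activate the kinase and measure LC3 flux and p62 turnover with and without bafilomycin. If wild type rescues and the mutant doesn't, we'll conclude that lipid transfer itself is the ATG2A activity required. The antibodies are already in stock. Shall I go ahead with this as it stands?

The inference requires that wild-type and mutant cells differ only in lipid transfer. Deleting both paralogs removes compensation by ATG2B, independent pools limit clonal effects, and the immunoblot and microscopy deal with instability and mislocalization. Lipidated LC3 accumulates in ATG2-deficient cells, but the bafilomycin comparison and p62 turnover should distinguish that accumulation from productive flux.

The next issue is what else the mutation changes. Transfer-deficient ATG2A is typically made by placing several charged residues in the hydrophobic groove. Such substitutions could also disturb membrane tethering or coupling to ATG9A. Normal recruitment argues against gross misfolding, but a protein can reach the formation site through one contact while failing to bridge two membranes. A mutant defective in tethering would give exactly the predicted result. Whether this particular mutant has been shown to retain those functions is not stated, and the word "itself" depends on it.

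The pools will also differ before the kinase is activated. ATG2 is needed for basal autophagy, so wild-type reconstitution will restore flux and clear accumulated p62, while the mutant and empty-vector pools will probably remain blocked. If only activated cells are measured, wild type will appear to rescue even if the kinase does nothing in these cells. Bafilomycin cannot separate basal from induced flux, so the relevant quantity is the increase on activation within each pool.

As it stands, the panel therefore carries a real risk of supporting a stronger claim than it tests. It should go ahead with a matched unactivated condition for each pool, with and without bafilomycin. The conclusion should then be that kinase-induced flux requires an intact ATG2A lipid transfer groove, consistent with a need for transfer, with the exclusive claim made only if the mutant's existing characterization shows preserved tethering and partner binding.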